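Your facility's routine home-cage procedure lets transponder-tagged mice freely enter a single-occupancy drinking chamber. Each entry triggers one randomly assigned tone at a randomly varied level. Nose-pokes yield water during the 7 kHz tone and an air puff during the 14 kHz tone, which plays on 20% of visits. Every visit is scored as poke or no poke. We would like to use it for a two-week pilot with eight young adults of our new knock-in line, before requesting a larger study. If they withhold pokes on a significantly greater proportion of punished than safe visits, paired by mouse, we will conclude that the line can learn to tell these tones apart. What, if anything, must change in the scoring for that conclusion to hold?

The conclusion requires that the tone be the only thing telling a mouse which kind of visit it is on when the scored decision is made, and that the comparison be counted fairly.

The most serious alternative cue is the outcome itself. A mouse could poke, receive a puff and stop without ever attending to sound. That would contaminate poke counts, licking or visit duration. Here, however, any poke makes the visit a poke visit, and neither water nor air arrives before it. A mouse relying on outcomes would therefore score alike under both tones.

Thirst, time of day and wariness after a recent puff could all suppress poking, but random assignment at each entry prevents them from systematically favouring one tone. Single occupancy and transponders tie each decision to one animal. Because every visit is scored, quick retreats are retained, and using proportions accommodates the unequal numbers of safe and punished visits. Pairing by mouse avoids treating visits as independent animals, and eight mice can yield significance if the effect is consistent.

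Loudness could differ between frequencies, but the varied level makes it an unreliable cue, and the claim does not extend to normal hearing or fine pitch acuity. The rarer tone might initially cause hesitation through novelty. Yet it accompanies one in five drinking visits for two weeks, probably amounting to hundreds of exposures, so novelty is a poor explanation for avoidance across the pilot. Wild-type controls would be needed to claim normal learning, but not to show that this line can learn the task.

Nothing in the scoring needs to change. Run the pilot as planned, and take significantly greater withholding on punished visits as evidence that the line can learn to tell these tones apart.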